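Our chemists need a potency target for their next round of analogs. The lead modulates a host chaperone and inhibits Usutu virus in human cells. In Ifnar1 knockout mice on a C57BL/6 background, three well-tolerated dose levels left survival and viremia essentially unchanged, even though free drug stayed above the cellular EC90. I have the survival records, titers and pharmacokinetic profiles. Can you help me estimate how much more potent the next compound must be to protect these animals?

These data cannot yet support a potency target. That calculation assumes stronger target engagement would protect these mice, but they cannot respond to type I interferon. A chaperone modulator may need that response, in which case even a far better analog could fail.

1. Culture bone marrow macrophages from your knockouts and from ordinary C57BL/6 mice. Run the lead against vehicle side by side, over a nontoxic concentration range, reading infectious virus and viral RNA.
2. Express each effect as log10(vehicle titer / treated titer), using that genotype's own control, and test for a genotype-by-treatment interaction. Wild-type control titers must sit well above the detection limit.
3. If the lead works only in wild-type cells, leave the mouse data out of your potency model. Verify the dependence with a receptor-blocking antibody and rank analogs in interferon-competent primary human cells. Efficacy in vivo remains unresolved.
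4. If it works in both, take the animal failure seriously and check tissue exposure before commissioning analogs. If it works in neither, investigate which cell types respond.

Evidence for this kind of masking is limited, so let the macrophage result guide the chemistry.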